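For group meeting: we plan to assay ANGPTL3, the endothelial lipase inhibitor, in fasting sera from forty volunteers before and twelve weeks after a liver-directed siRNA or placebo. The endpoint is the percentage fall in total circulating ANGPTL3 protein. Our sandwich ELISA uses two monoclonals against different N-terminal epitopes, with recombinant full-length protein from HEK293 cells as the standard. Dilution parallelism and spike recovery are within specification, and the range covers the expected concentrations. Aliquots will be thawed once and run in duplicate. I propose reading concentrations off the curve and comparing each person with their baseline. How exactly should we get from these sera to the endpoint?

ANGPTL3 circulates both intact and cleaved, so I first checked whether your antibodies match the word total. With both epitopes in the N-terminal region, they should detect the full-length protein and its N-terminal fragment. Further cleavage between the domains during clotting or storage should therefore matter little. Free C-terminal fragment will be missed, but counting each parent molecule once is what you want.

The HEK293 standard may differ from the serum protein in glycosylation or oligomerisation. A constant difference in response would affect absolute concentrations but cancel in each person's ratio. Binding partners such as ANGPTL8 could mask an epitope, though fasting keeps ANGPTL8 low and makes the visits comparable, and your parallelism and recovery give no hint of matrix trouble. The siRNA reduces synthesis without binding the protein, so it should not compete in the sandwich as a therapeutic antibody might. Any lipid lowering it causes is unlikely to disturb an assay that dilutes properly. A single thaw and adequate range leave little else to worry about.

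I am fairly confident that your proposal will measure the fall correctly, so go ahead. Run each person's two sera on the same plate, with treatment arms mixed across plates. Fit the standards with a four-parameter logistic curve, read off the concentrations, correct for dilution and average the duplicates. Each person's percentage fall is 100 × (1 − week twelve concentration / baseline concentration).

For the group result, compare the log ratios between arms, adjusting for log baseline. Exponentiate the siRNA minus placebo difference to obtain a ratio R, and report 100 × (1 − R), with its confidence interval, as the placebo-adjusted percentage fall.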